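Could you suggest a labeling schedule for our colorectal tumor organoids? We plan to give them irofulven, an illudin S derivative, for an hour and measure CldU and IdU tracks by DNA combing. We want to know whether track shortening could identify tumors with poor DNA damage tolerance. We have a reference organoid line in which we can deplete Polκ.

Allow a gap before IdU. In one human fibroblast line, PCNA-K164R tracks barely shorten immediately after illudin S, but shorten significantly 3 h after washout, unlike wild-type tracks. Immediate labeling could therefore miss your defective tumors.

Your drug and cells may have different timing. Pilot normal and Polκ-depleted reference organoids with CldU, then drug or vehicle, then 0 or 3 h drug-free, then IdU. Compare IdU/CldU length ratios, and believe negatives only once the depleted control shortens. Unless both timings separate the pair clearly and equally, run your panel with the 3 h gap.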